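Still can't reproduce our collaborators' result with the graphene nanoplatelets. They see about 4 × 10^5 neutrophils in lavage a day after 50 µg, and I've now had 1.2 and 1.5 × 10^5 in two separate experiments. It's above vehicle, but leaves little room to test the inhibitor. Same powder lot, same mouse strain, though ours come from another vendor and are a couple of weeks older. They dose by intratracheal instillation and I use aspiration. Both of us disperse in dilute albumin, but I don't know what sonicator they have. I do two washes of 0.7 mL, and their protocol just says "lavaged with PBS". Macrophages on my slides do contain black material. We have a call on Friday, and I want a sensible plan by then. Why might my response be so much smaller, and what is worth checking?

My best bet is the dosing route, since instillation generally delivers more of the dose to the lung, and black macrophages show only that some arrived. Your two results agree well, which suggests a systematic difference, and a threefold gap between labs is quite plausible.

I would check these in order.

1. Aspiration may leave part of the dose in the throat or stomach. Ask for their volume, anaesthetic and whether they follow with air. Check your delivery with dye, using about 50 µL and holding the tongue for several breaths.

2. Dispersion may differ, because a probe delivers far more energy than a bath. Get their sonicator type, power, time, albumin concentration and delay before dosing, and compare micrographs of the suspensions. Mix before every mouse, since platelets settle.

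3. They may recover more cells. Ask how many washes they pool and how they count, then collect washes three to five separately to see what you leave behind.

4. Their preparation may contain more endotoxin, often from the albumin. Compare vehicle neutrophil counts and use the same low-endotoxin batch.

5. The mice may differ in substrain, sex or microbiota. I would test vendor last, and two weeks of age is unlikely to explain much in adults.

Before Friday, swap raw totals, neutrophil percentages and recovered volumes, including vehicle groups. Similar percentages with lower totals in both your groups point to lavage or counting. A lower percentage points to delivery, dispersion or the mice.

On the call, propose one experiment comparing aspiration with instillation, using their dispersion and lavage methods, five or six mice per route and matched vehicles. If both routes rise, preparation or recovery was responsible, and if only instillation does, adopt it. If neither does, try their mice and reagents.

You don't have to match their number to test the inhibitor. With vehicle counts near zero and modest scatter, your response may already suffice, so run a power calculation for 50% inhibition. Otherwise, pilot 75 and 100 µg and choose a dose below the plateau.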